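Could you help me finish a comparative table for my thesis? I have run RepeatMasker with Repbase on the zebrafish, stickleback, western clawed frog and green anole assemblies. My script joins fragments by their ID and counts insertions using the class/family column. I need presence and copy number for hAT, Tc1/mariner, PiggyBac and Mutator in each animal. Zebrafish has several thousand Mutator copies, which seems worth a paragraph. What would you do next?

Hold that paragraph, because the defensible entry may be "none confirmed". The column you counted repeats Repbase's labels, and its zebrafish Mutator entries have not been backed by recognisable Mutator transposases.

First, extract the contributing consensus sequences from your release, starting with Mutator. Compare their six-frame translations with a separate, trusted protein set spanning Mutator clades, hAT, P and your other superfamilies.

Next comes the essential test. Profile-align each candidate to its superfamily's curated DDE domain, and inspect the three catalytic positions and adjacent conserved blocks. Confirm that divergent, known members withheld from your set pass. Use tBLASTn on all four assemblies, with a transposase from each clade, to find overlooked families, and examine them equally.

Finally, rerun your script on the accepted families, including those linked to them by termini and target site duplications. Footnote the raw totals wherever nothing passes. Don't conclude that vertebrates lack Mutator, since decayed copies may escape detection. Nor does trouble in this row tell you how reliable the others are.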